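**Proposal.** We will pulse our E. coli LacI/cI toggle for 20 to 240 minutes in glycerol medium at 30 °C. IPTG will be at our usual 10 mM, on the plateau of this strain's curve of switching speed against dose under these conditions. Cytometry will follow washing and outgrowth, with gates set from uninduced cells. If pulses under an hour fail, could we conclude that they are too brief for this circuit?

**Review.** One might fear that a switched minority would disappear in an average, but you are scoring individual cells.

I paused instead over a negative conclusion resting on one habitual dose. A system that is driven too weakly can seem unable to do something well within its reach. Toggles can appear to need hours when fivefold more inducer would let them record about 30 minutes.

That error requires room for a stronger input to act faster. Your concentration already sits on the plateau for switching speed, which is the relevant curve, in the same strain and conditions. Adding IPTG would therefore not rescue the short pulses.

Run the time course as written. If the longer pulses succeed, you may conclude that this circuit needs about an hour under these conditions. Give the concentration, switched fraction and time since washout with that figure.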